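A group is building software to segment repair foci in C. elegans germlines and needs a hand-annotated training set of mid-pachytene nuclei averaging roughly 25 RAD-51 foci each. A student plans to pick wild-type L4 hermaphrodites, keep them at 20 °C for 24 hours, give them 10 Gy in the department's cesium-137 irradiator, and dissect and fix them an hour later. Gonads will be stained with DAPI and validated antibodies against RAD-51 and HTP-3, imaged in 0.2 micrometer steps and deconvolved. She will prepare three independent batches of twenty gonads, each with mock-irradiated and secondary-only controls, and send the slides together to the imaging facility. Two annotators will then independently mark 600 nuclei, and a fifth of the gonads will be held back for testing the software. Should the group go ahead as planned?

The number of foci depends first on how much DNA there is to break. A pachytene nucleus holds about 400 megabases, so at roughly five or six double-strand breaks per gigabase per gray, 10 Gy should produce a little over 20 breaks. Adding the handful of foci normally present in mid-pachytene brings the total close to 25. The dose is therefore sensible, but it meets the target only if most breaks are separately visible at the moment of fixation.

That is uncertain, because each break must be resected and loaded with enough RAD-51 to be seen. A much shorter wait would miss many breaks, while a much longer one would lose some to repair. A far higher dose could strain the processing machinery and merge neighboring spots. Neither RAD-51 exhaustion nor severe crowding seems likely at 10 Gy with deconvolved 0.2 micrometer stacks, but incomplete loading at one hour could plausibly leave the average nearer 10 or 15. Such slides would look excellent and pass both controls, yet give the software too few closely spaced foci to learn from. Because all the slides go for imaging together, the shortfall would emerge only after all three batches were finished.

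The other concerns hold up less well. Nuclei move only about one row in an hour, so staging by position, DAPI and HTP-3 should remain reliable. Validated antibodies and secondary-only controls address spurious signal, two annotators expose ambiguous calls, and holding back whole gonads keeps neighboring nuclei from straddling the training and test sets.

The group should go ahead, but count foci in about 30 mid-pachytene nuclei from several gonads of the first batch before preparing the others. If the mean is around 20 to 30, the rest can proceed unchanged. Otherwise, the dose should be rescaled using the yield above the mock-irradiated count, and that batch replaced.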